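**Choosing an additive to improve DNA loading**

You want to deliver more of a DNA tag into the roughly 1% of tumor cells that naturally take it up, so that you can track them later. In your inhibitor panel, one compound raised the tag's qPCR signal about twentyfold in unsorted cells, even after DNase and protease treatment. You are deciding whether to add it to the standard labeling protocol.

**Likely cause:** The compound damages membranes and tags the wrong cells. Leakage into a fifth of the culture could explain the whole gain, even after digestion.

**Action:** Expose cells to fluorescent tag and impermeant dye together. Divide the newly leaky fraction by the naturally competent fraction, then multiply by tag brightness in leaky relative to competent cells. This estimates the false gain in multiples of control. Consider the additive only if that value is well below one and the gain persists. The estimate is untested, so confirm by microscopy, and repeat for every cell type.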